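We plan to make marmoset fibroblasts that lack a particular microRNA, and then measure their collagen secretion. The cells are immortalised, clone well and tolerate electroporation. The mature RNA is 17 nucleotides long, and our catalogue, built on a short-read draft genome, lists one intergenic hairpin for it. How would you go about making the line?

Your one address for this RNA comes from matching a very short sequence to an unfinished reference. Drafts tend to lose long repeated regions, so anything made there may be credited to a chance match in the part that was assembled. A primate-sized genome offers about 0.4 such matches for a 17-nucleotide sequence.

Your hairpin could be the true source, an accidental match or one supplier among several. If the RNA outlasts its deletion, unchanged collagen secretion would wrongly suggest that it does nothing. In humans, miR-1275 and miR-4466 are annotated on chromosome 6 but also match transcribed ribosomal DNA, which older assemblies mostly omit. Labs disagree over whether those repeats yield mature microRNA, and for your RNA this is only a suspicion.

Search the most complete marmoset assembly available, including a whole ribosomal repeat unit. Use the mature sequence as the query, since the hairpin's flanks may belong to the wrong place. Treat every hit as a candidate, even if it is transcribed. Then delete the annotated hairpin, confirm the edit by sequencing, and compare mature RNA in clones and parental cells. Start the collagen assays once you have seen the RNA disappear.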